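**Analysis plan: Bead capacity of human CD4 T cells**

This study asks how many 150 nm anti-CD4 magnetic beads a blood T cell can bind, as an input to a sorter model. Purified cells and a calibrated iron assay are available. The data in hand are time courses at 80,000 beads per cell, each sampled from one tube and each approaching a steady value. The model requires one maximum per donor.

Renew the beads until loading stops increasing, and take each donor's capacity from that final level. The existing curves will be labelled apparent plateaus at 80,000 beads per cell. However well they fit, such plateaus can be two- to threefold too low while most beads remain free, possibly because the reactive ones are depleted.

Parallel aliquots of a million cells in 100 µL of PBS with BSA will undergo one through five cycles. A cycle comprises a fresh dose, 30 minutes at 4°C with mixing every 10 minutes, centrifugation at 300 × g for 10 minutes, and supernatant removal. Aliquots will be washed twice before assay.

We will plot beads per cell against cycle number beside identically handled antigen-negative cells. We expect levelling around cycle three. If the gain at cycle five still exceeds the control's, the result will be reported as a lower bound.

Because the mechanism and the advantage over one large dose are poorly established, we will also run a single incubation of equal total dose and duration.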